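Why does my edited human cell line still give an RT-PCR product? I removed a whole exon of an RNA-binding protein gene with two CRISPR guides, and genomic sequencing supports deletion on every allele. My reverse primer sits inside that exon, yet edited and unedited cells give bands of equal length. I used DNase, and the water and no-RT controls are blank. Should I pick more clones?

Best answer: Your knockout may be fine. A retrocopy, a spliced mRNA reinserted elsewhere as DNA, can preserve both primer sites at their original spacing. If transcribed, it passes every control you describe. Before picking again, search human assemblies with your mRNA for intronless matches. Align any hits, find an enzyme that cuts only the parental amplicon, and digest both lines' products alongside pure parental product. Fragments in unedited cells but none in edited cells support loss of the intact transcript. Confirm the uncut band's origin by sequencing several cloned products.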